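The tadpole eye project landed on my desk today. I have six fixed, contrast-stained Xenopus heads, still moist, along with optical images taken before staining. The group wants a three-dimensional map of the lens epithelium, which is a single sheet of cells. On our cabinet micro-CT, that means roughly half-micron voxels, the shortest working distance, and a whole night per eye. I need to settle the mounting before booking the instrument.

My instinct is to use a stiff holder, wait an hour, and correct any drift afterwards. But the eye will receive radiant heat all night, however long I wait beforehand. If the epithelium warps halfway through, shifting projections will never recover it. I need to keep that heat out.

So I will put a few tight turns of reflective Mylar around the tube at eye level, taped beyond the imaged region. It should cost very little X-ray signal. After checking clearance all the way round and letting things settle, I will compare matching views several minutes apart. Continued movement means more film or more distance.

For the tube, I will use a 4 mm straw, with the head set in barely melted cocoa butter. Its crystals need not worry me, as it reconstructs smoothly at this resolution. I can start with plain thresholding.

I have little evidence for how much the film helps, so one spare gets scanned covered and then uncovered. I still need sections to identify the layer, and the optical images to judge shrinkage.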